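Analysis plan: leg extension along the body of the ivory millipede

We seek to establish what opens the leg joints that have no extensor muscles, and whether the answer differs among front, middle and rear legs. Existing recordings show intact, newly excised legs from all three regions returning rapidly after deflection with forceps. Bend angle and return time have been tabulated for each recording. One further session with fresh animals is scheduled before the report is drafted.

The primary outcome will be the change in return time within each leg when its coxa is removed. Excision alone cannot exclude hydraulics, because a slender coxal opening may confine hemolymph that deflection then pressurizes.

Animals will be relaxed and killed in ethyl acetate vapor, immersed in buffered saline, and their coxae inspected. Using a fixed deflection, we will record each leg attached, with and without added trunk pressure; excised whole, in numbered repeats to detect leaks; without its coxa; and finally as a single joint with open, half-length segments on either side. Joints that still extend will have the ventral membrane divided and the dorsal hinge spared. Failures to extend will be reported as such and retained.

For each region, a sudden shift to returns lasting seconds, together with inert isolated joints, will indicate that locally generated pressure probably dominates. Fast isolated joints will indicate elasticity, attributed to the membrane if dividing it stops them.

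Slowdowns will not be interpreted as force shares. Because the approach has had little validation and involves tissue injury, confirmation will require torque readings across angles under regulated pressure.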